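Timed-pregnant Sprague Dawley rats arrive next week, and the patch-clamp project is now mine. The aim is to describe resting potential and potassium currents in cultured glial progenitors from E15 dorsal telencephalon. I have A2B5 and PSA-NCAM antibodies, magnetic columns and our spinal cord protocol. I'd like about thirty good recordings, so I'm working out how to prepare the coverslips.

The usual routine would be to collect A2B5+/PSA-NCAM− cells, let them attach and start patching, but from this tissue that would mostly put neurons under my pipette. Some dorsal telencephalic neurons display A2B5, and roughly three in four sorted cells express βIII-tubulin. Another pass over the column won't solve it, since they really do bind the antibody. Discarding neuron-like traces afterward would mean choosing cells by the properties I'm supposed to describe.

I need to clear the neurons before recording, and a week in bFGF makes them undetectable by staining. That means coating dishes with fibronectin/laminin and making DMEM-F12 with Bottenstein–Sato additives plus 10 ng/mL bFGF. The neurons survive poorly in that medium. I mustn't swap in PDGF-AA, which preserves them.

I'll passage twice within the seven days, seeding coated coverslips at the second passage. One coverslip goes for staining on day seven, where I expect no βIII-tubulin and continued A2B5, nestin and Sox2. My thirty recordings will come from its sister coverslips.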